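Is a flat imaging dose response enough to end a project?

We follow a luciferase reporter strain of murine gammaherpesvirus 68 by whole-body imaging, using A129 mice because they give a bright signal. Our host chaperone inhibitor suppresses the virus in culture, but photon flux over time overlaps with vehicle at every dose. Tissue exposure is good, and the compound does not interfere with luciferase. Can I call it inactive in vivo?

Best answer: So far, you can only call it inactive in A129 mice. They lack the type I interferon receptor, and a drug aimed at a host chaperone may still need that pathway. If yours does, every dose could look like vehicle, however sensitive the camera.

Grow bone marrow macrophages from A129 and wild-type mice of the same 129 background. Test vehicle and nontoxic drug concentrations side by side, measuring infectious titer and viral transcripts. Make sure the wild-type cultures yield enough virus for a drop to show. For each genotype, calculate log10(vehicle titer / treated titer), then test the genotype-by-treatment interaction on log titers.

If only wild-type cells respond, your imaging result may be a false negative. See whether receptor blockade removes that response, and seek efficacy in an interferon-competent system before advancing anything. If both respond, your negative becomes more believable. If neither does, the original activity may be specific to the cell type.

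Direct evidence for this kind of dependence is sparse, so let your own cells tell you whether it applies.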